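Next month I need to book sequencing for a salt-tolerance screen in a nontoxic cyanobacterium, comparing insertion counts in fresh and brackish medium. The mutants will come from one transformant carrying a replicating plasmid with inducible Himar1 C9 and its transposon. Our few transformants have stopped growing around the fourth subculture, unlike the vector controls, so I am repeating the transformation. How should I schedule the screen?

Replace C9 with Himar1 E137K under combined promoter and riboswitch control, and book sequencing once that strain proves stable. Repeating the same transformation will probably repeat the decline, because any damage from uninduced transposition compounds with each generation. You need the strongest enzyme that lasts through scale-up, and a bigger induced culture can make up for fewer jumps per cell.

Support for this design comes from Chlamydia, so allow time to subculture yours under selection, alongside empty vector, for the whole expansion period. If it also fades, try Q131R alone or wild type.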